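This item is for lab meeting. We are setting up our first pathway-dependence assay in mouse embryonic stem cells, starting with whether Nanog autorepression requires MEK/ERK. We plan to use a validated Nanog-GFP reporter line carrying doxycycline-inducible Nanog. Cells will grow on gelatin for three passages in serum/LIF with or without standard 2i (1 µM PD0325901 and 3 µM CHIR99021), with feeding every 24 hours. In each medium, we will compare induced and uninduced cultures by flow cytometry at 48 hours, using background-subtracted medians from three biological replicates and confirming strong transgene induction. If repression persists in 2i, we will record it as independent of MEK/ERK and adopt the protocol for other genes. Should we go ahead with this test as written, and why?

The comparison itself looks sound, since each medium has its own uninduced control and we confirm induction. GFP persistence could blunt a decrease, but 48 hours allows considerable dilution by division, and serum/LIF shows whether we can detect repression. Baseline Nanog will be higher and more uniform in 2i, which our within-medium comparison largely handles. CHIR would complicate a loss of repression, because either drug could be responsible, but it is less troubling if repression persists.

Persistence, though, only means independence if ERK is actually off while repression happens, and nothing we measure tells us that. We know that 1 µM PD0325901 normally suppresses ERK strongly at first. Our cells, however, will have spent three passages in it. Inhibiting MEK also removes ERK's negative feedback on RAF, so upstream drive builds, while the cells keep making FGF4 and each feed brings fresh serum. ERK activity could partly recover between feeds or pulse after them. We don't know that it does here, but a standard dose and daily feeding don't exclude it.

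Could we rely on domed colonies or brighter Nanog-GFP instead? Not really, because partial inhibition together with CHIR and LIF could give both. We could then see convincing repression, supported by residual ERK, and record the wrong answer. Adopting the protocol would carry the same blind spot to every later gene.

So we shouldn't run it quite as written. We should keep the design and add a blot for phospho-ERK and total ERK from matched induced and uninduced cultures after the three passages. We would sample shortly after feeding, midway and just before the next feed during the 48 hours, using serum/LIF cells and the same cells freshly inhibited for an hour as our high and low references. If phospho-ERK rebounds, we fix the inhibition before interpreting the reporter.

We can be moderately confident that repression will persist, but less sure that ERK stays suppressed throughout. Only if both hold should we record autorepression as not requiring detectable MEK/ERK activity under these conditions and move on to other genes.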